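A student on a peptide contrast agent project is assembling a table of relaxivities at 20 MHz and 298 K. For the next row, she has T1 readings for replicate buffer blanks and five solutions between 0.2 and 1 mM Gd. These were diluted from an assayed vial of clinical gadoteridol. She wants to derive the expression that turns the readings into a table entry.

Each Gd species adds relaxation in proportion to its concentration. If a fraction f is associated, then

1/T1 = 1/T1(buffer) + c[(1 − f)r1(free) + f·r1(associated)].

With peptide conjugates, f can grow with concentration, and slower tumbling raises the bracketed term, so r1 must be calculated at each concentration. Gadoteridol, however, is a small hydrophilic chelate without a peptide, and it does not appreciably associate at these levels. Setting f to zero gives

1/T1 = 1/T1(buffer) + r1·c.

She should therefore fit 1/T1 in s⁻¹ against c in mM Gd and enter the ordinary slope.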